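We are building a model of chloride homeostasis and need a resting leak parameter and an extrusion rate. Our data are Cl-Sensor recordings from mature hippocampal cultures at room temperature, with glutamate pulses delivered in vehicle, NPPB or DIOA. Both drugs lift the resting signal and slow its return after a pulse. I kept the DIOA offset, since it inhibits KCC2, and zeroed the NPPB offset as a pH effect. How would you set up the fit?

Restore the NPPB offset first. A channel blocker can depolarize neurons and increase chloride entry through unblocked pathways. If that happened, zeroing gives you the wrong starting concentration, and a fixed-voltage fit will misassign the extra influx to leak or extrusion.

1. Under tetrodotoxin, apply NPPB until the ratio settles, usually three to four minutes. Repeat in gluconate solution with about 8 mM chloride. Treat an offset that disappears as probable chloride, and investigate a persistent one for pH or optical effects. Measure pH as well, because substitution can change it.
2. Record voltage with each drug, glutamate and their combination. Obtain resting and chloride reversal potentials with gramicidin patches.
3. Give each condition its measured voltage. The leak should pull chloride toward [Cl]out × 10^(Vm/59), with Vm in millivolts. With 140 mM outside, that is about 9 mM at −70 mV and 13 mM at −60 mV.
4. Compare the model with baseline, peak and recovery separately, and add another blocker, since neither drug is specific.

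The voltage explanation is not firmly established. Before building on it, see whether the offset survives in voltage-clamped cells.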